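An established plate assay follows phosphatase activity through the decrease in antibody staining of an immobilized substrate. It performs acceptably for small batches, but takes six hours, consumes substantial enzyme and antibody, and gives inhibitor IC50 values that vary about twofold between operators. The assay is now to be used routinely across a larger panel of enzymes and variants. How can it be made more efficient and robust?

I would move routine testing to a continuous fluorescence assay in solution and keep the antibody assay as a secondary check. That removes the coating, washing and staining steps, which probably account for most of the time and operator variation.

Start with DiFMUP in black 384-well plates at 20 to 25 µL per well. A typical buffer is 50 mM HEPES at pH 7.0, 100 mM NaCl, 1 mM fresh DTT and 0.01% Triton X-100, plus any required metal ions. Titrate each enzyme, usually within 0.1 to 10 nM, to give linear rates below 10% conversion. Measure KM for each variant and use substrate at that concentration so that IC50 values are comparable. Preincubate with inhibitor for 15 minutes, then read for 15 to 20 minutes at about 360 nm excitation and 455 nm emission.

Use duplicate ten-point, threefold inhibitor dilutions prepared centrally, constant DMSO at 1% or less, single-use enzyme aliquots, a fixed temperature and one fitting template. Every plate should carry uninhibited wells, no-enzyme blanks and a reference inhibitor, with Z′ above 0.5 required to pass. Check compounds for fluorescence and quenching against the product.

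DiFMUP can miss effects on substrate recognition. Where those matter, use a phosphopeptide with malachite green detection in phosphate-free buffer. If the immobilized substrate is essential, coat half-area plates in batches, cross-titrate substrate and antibody, use a directly labeled primary and automate washing. Fix the reaction time carefully, because signal-loss assays encourage high conversion, which shifts IC50 values.

Bound enzyme, especially a substrate-trapping variant, can also lower staining by blocking the antibody. This may not affect your panel, but include an inactive mutant at equal concentration and confirm product formation once per enzyme with the soluble phosphopeptide. If a loss looks suspect, strip treated and buffer wells with urea before staining, provided the coating tolerates it. Restored signal indicates masking.

Before switching, have two operators test six to ten inhibitors in both formats on three days, comparing rank order and reproducibility. Twofold variation is fairly ordinary for IC50 values, so also compare shared and independently prepared dilutions. If sharing closes the gap, dilution technique is responsible and would affect the new assay too.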